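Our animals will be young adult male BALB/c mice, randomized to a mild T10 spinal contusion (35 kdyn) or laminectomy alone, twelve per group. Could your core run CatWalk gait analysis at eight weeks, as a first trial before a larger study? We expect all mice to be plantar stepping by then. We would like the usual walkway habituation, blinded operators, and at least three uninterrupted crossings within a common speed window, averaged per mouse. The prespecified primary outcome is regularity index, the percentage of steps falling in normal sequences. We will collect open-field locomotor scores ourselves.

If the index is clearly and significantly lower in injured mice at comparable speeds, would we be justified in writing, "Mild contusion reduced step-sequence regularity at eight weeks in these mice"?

The proposed sentence claims a difference in stepping order in these mice, without asserting a mechanism. Randomization and laminectomy controls allow a difference to be attributed to the contusion. Speed and hesitation affect gait, but comparable speeds and uninterrupted crossings address both. Blinding limits operator bias, and averaging per mouse gives the correct unit of analysis. A mild injury might leave the index near its ceiling, but that threatens the chance of finding a difference and would not undermine a clear one.

The remaining issue is whether steps are recorded equally well in both groups. CatWalk detects light scattered where a paw presses on the glass, and contacts below the intensity threshold are not registered. Mice make faint prints to begin with, and injured animals may weigh less or shift their load onto the forelimbs. A hind paw could therefore land in the correct order and still be missing from the record.

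This would matter because the index is four times the number of normal sequences divided by the number of paw placements, expressed as a percentage. In a perfectly ordered crossing of twenty steps, one undetected print could leave four complete sequences among nineteen placements, lowering the score from 100% to about 84%. A few such omissions concentrated in injured mice could produce the entire expected result.

Plantar stepping does not exclude this, since a plantar step can be lightly loaded. Blinding and identical detection settings would not remove it either. Open-field scores could confirm an impairment, but not whether the walkway captured each step. The saved crossing videos can address that, with no extra animals or sessions.

The trial should go ahead with one precaution. Have a blinded operator check the print assignments against the video in both groups, restoring undetected placements under a prespecified rule while leaving true missed steps and drags as they occurred. If the index remains clearly lower in the verified records, the sentence is justified as written.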